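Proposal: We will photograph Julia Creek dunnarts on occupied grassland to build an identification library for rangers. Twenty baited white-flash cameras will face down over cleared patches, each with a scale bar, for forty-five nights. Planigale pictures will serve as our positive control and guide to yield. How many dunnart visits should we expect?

Review: Your forecast comes from a control that differs from the target, and an obliging control promises too much. In sequencing, a culture-adapted bird virus can yield far more viral reads than field samples, possibly because it is more concentrated.

Planigales could flatter your prospects likewise and leave the library nearly empty. These cameras can record them readily while detecting resident dunnarts about a tenth as often per night as box traps do. Avoidance of the flash or bare ground is an untested explanation. At roughly one visit per 1,800 camera-nights, your 900 would probably yield none or one.

Experience elsewhere varies, so check by alternating cameras and box traps on these grids, with camera bait removed during trapping. Forecast from dunnart detections alone, and don't read empty cards as scarcity. If the gap holds, photograph trapped animals.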